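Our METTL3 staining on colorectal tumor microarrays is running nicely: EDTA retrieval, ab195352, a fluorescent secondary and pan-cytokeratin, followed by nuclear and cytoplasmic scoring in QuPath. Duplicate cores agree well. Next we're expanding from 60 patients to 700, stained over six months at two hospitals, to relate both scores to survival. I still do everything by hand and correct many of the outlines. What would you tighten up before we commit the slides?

I'd change the antibody first. In immunofluorescence, ab195352 stains nuclear METTL3 well but can miss the cytoplasmic pool, so your cytoplasmic score may be mostly background even when duplicates agree. Whether EDTA retrieval restores detection is uncertain. Compare it with Proteintech 15073-1-AP on serial pilot sections and identically processed cell pellets, including a knockdown and a line with cytoplasmic METTL3 confirmed by fractionation. Switch if Proteintech validates; ab195352 remains usable for nuclear scoring.

Then tighten batch control, because site or staining date could masquerade as a survival effect. Ideally, stain and scan everything at one hospital in a few runs, on an autostainer if available. If both must stain, compare serial sections of your pilot array first and mix patients from both hospitals across runs.

Reserve single antibody lots, and fix the retrieval device, timing and exposures, leaving headroom for brighter tumors. Include a control array in every run, with low, medium and high tumors plus control and METTL3 knockdown cell pellets. Cut sections within a week or two of staining, since stored sections lose antigenicity.

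Next, reduce the outline editing, which will drift over 700 patients. Try StarDist or InstanSeg within the cytokeratin mask, check against your corrected pilot, then freeze the script. Limit manual work to excluding artifacts, blind to outcome. Leave a gap of about 1 µm around each nucleus so that nuclear spillover doesn't inflate the cytoplasmic score, and check autofluorescence on a section without the METTL3 primary.

Finally, prespecify the minimum tumor cell count (100 per core is reasonable) and how duplicates are combined. Keep both scores continuous in a Cox model, adjusted for age, stage, mismatch repair status and treatment, and stratified by hospital. Searching for the best cutoff would exaggerate any effect.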